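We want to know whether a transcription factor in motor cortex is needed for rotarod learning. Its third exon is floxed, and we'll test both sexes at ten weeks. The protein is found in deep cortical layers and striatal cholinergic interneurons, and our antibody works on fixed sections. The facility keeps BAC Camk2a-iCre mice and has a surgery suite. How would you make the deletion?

You want to assign a function to one population, but your gene is active in two, so everything depends on where the deletion stops. Genetic tools get their reputations from the abundant cells they reach, and a scarce population can be hit almost completely without anyone noticing. With an irreversible change, even brief activity in those cells is enough.

Here the tempting tool is the Camk2a driver, known for targeting projection neurons. Cholinergic interneurons are under 2% of striatal neurons, and easily missed among labeled spiny neurons. If they lost your factor too, you could blame cortex for a learning defect that began in striatum.

The BAC iCre line does in fact recombine in roughly 80% of these interneurons, at least in rostral dorsal striatum. If your allele deletes efficiently, expect 80–90% fewer positive nuclei there, even with the cells still alive. I would therefore inject a Cre virus into motor cortex, and give floxed littermates a control virus. Confirm cortical loss, and co-stain striatum for your factor and choline acetyltransferase (ChAT) to verify that the interneurons keep it. If you must use the mouse line, count factor-positive and ChAT-positive cells separately against Cre-negative littermates, and treat the deletion as affecting both regions until those counts say otherwise.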